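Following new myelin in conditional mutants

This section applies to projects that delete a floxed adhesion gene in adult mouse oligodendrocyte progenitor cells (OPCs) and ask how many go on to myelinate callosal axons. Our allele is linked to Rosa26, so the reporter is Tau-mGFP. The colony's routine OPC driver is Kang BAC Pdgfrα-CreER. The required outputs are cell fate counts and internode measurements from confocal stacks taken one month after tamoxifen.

1. Obtain Rivers Pdgfrα-CreERT2 for the imaging cohort. Our routine driver is specific with Rosa26-YFP, but with Tau-mGFP it can label tissue too broadly for cells to be distinguished, at either a week or a month. A single tamoxifen dose does not prevent this.

2. Stain pilot animals for GFP and PDGFRα on days 7 and 30, including vehicle and Cre-negative controls. The warning rests on little evidence, and any new pairing must show resolvable cells before cohorts are bred.

3. Score green cells as OPCs (PDGFRα-positive), premyelinating (PDGFRα-negative, no internodes) or myelinating (internodes present), because this reporter marks progenitors too.

4. Verify that equal fractions of OPCs are labeled in each genotype, since unequal starting pools distort fate comparisons. Assay deletion separately, since GFP does not guarantee it.

5. Repeat the comparison in Kang mice lacking Tau-mGFP, because Rivers leaves roughly half of OPCs unrecombined and can hide an effect. Supply 0.2 mg/mL EdU in drinking water from day 7 for about 24 days, verify that nearly all OPCs incorporate it, and compare EdU-positive, CC1-positive cell densities.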